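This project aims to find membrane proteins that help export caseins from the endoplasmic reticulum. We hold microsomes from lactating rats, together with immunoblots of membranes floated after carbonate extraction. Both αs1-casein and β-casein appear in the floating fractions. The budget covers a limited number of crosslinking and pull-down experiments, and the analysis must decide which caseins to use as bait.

Bait selection will wait until membrane association has been retested. Carbonate leaves luminal protein in casein-rich microsomes, even when supplemented with saponin, DTT and 1 M KCl. Because this residue can float, the existing blots could send us looking for the receptor of an unbound protein.

We will incubate untreated aliquots for 30 minutes at 4°C in micelle-dissociating buffer (25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin) with protease inhibitors. Membranes will be pelleted at 110,000 g for one hour, washed, and floated from 60% sucrose through 40% and 10% layers at 35,000 g for 15 hours. Carbonate-treated and unpermeabilised aliquots will run alongside, since support for this buffer is qualitative.

An extraction will pass only if calnexin floats and essentially all protein disulfide isomerase enters the supernatant. Caseins that still float will become baits, and we expect αs1-casein to qualify and β-casein to drop out. Exclusion will not rule out weak binding in vivo. Nor will selection guarantee a protein partner, because the casein could bind lipid directly.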